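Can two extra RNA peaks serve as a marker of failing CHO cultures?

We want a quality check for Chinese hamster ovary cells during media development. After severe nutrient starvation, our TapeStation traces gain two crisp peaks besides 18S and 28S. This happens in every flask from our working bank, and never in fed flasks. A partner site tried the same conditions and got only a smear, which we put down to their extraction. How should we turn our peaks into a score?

Your partner site may have the real starvation response. Many lethal stresses give diffuse rRNA fragments in clean mammalian cells, whereas Mycoplasma can turn degradation into a tidy set of bands. A score built on your peaks might work only in an infected bank.

Have both sites run a Mycoplasma PCR on the cultures that supplied the RNA. Normal fed flasks cannot substitute for this, because the bands may emerge only under stress. If yours are positive, starve a clean stock and see whether the peaks give way to a smear. Consider them as specific markers only if they appear without infection, as can happen in apoptosis.

Direct evidence for this effect is narrow and comes from drug-treated human cancer cells, so that repeat is how you learn whether it holds for CHO.

Ask your partners to extract fed controls together with a starvation time course. Intact controls and progressively heavier smearing argue against faulty technique.

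Then score clean cultures by dividing all abnormal area, smear included, by the summed 28S and 18S areas. Keep the boundaries constant, normalize to fed controls, and check regrowth too, because a low score does not guarantee survival.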